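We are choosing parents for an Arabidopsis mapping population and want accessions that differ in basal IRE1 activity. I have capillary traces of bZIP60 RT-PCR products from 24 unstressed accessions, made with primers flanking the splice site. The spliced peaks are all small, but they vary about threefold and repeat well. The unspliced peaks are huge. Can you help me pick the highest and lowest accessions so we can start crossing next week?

The usual approach is to rank accessions by spliced peak share, but that could select for bZIP60 expression instead. Unspliced template itself produces a small spliced-size PCR peak, probably through its double hairpin, and this may be your entire signal.

Before crossing, rerun the samples beside genomic DNA replicates spanning their unspliced template inputs. Keep primers, polymerase, cycling and capillary run identical. Include a DTT-treated positive and, if possible, IRE1 double mutant cDNA, which should correct to about zero.

Test dilutions too. If your huge peaks are saturated, abandon percentages. Process a dilution series of in vitro transcribed spliced RNA like the samples and calculate copies per microgram as N × D / m − B. N comes from the curve's linear range, D is the cDNA dilution factor, m is micrograms of RNA, and B is the input-matched genomic background in the same units.

Choose a high parent only among accessions exceeding the background mean by three standard deviations. Those below cannot be ranked. If none passes, this assay gives you no basal trait to map.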